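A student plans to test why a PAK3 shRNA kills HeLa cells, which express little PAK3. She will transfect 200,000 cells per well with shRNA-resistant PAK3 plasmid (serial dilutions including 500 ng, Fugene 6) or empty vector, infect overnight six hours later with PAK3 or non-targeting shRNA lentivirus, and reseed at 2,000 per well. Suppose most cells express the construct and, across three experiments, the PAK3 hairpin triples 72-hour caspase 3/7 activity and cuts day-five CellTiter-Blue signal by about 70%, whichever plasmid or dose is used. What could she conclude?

She could conclude that the hairpin most likely kills HeLa cells through an off-target effect, independent of PAK3 loss. The increased caspase 3/7 activity indicates apoptosis, and the CellTiter-Blue result is consistent with far fewer viable cells remaining by day five.

If loss of PAK3 caused the death, supplying a version that the hairpin cannot silence should reduce it. Here most cells express the construct, it is introduced before knockdown develops, and no dose gives even partial protection in three experiments. Because HeLa cells have little PAK3 to begin with, modest expression should be enough to replace what is lost. That low endogenous level also makes an off-target explanation more plausible, although it would not prove one alone.

Could the plasmid or excess kinase harm the cells and conceal a real rescue? For that to happen, the harm would have to cancel the benefit almost exactly at every dilution, in both the caspase and viability assays. Overexpression toxicity should ease as the dose falls, revealing protection at lower doses, yet the hairpin's effect stays the same. The design also includes each plasmid with non-targeting shRNA, so any general growth cost is shared by the cells against which the hairpin is compared, and the empty vector covers transfection stress. Masked rescue is therefore not a credible explanation for this pattern.

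The non-targeting control shows that the killing depends on this particular hairpin and is not simply a consequence of lentiviral infection. A likely mechanism is miRNA-like repression of other transcripts through its seed sequence, although the experiment does not identify those transcripts. She should report the result as sequence-dependent apoptosis that PAK3 re-expression fails to rescue, and should not treat it as evidence that HeLa cells need PAK3 to survive.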